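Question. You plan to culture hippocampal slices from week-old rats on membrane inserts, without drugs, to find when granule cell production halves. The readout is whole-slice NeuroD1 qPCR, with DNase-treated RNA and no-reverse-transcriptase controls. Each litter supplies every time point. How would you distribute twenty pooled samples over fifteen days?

Model answer. Genomic DNA is the usual concern, but the DNase and controls cover it. The schedule, however, rests on a marker whose meaning was established in the animal. Explanted tissue may regulate a gene differently, so its total transcript can part company with the process it normally marks.

Here NeuroD1 represents neuron production, and if it stays high, the halving will be placed too late or never found. In cultured postnatal mouse slices, it can hold near baseline for two weeks while production drops about 90%. The evidence is limited, so in rats this is a suspicion to test.

I would measure DCX and Hes5, which in untreated mouse slices roughly halve by day 3 and later reach 20–30%. I would take four pools each from freshly cut tissue and days 1, 3, 7 and 15. Since these transcripts understate the loss, their halving cannot date that of production. I would give sister slices 48 hours of BrdU from day 0 or 7, count BrdU/Prox1 cells 14 days later, and reject any transcript that stays level while counts fall.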